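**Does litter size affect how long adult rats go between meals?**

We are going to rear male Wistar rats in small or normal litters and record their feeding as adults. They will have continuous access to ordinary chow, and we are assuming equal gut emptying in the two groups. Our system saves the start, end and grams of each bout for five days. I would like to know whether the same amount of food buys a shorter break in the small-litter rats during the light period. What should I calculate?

**Best answer**

Most people would begin with the satiety ratio, dividing the break after the first meal by the size of that meal. In male Wistar rats eating chow freely in the light period, that ratio mispredicts breaks across a wide range of meal sizes. If your groups choose different meal sizes, a difference in ratios would be hard to interpret. Gut fullness, worked out from the intake record, predicts the break better in these rats, and your system already saves what you need.

1. Sort each rat's bouts by time. Keep the night bouts for now, since they contribute to the calculated fullness at lights-on.
2. Find a long pause and set fullness x to zero at its end. For scale, the model clears 4 g in about two hours.
3. For each later bout, find the gap in seconds since eating stopped and calculate x_start = max(0, √x_previous_end − k × gap/2)². Use k = 0.00055, the value for male Wistars on chow.
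4. Add the bout, so that x_end = x_start + grams eaten, and carry that forward.
5. Group bouts into meals by one rule for all rats. Pair the fullness at the end of each light-period meal with the interval until the next meal.
6. Pool the animals within each rearing group and fit interval = a + b × fullness. Leave dark-period meals out of this fit, because intervals depend much less on fullness then.
7. Read both lines at the same fullness, within the range observed in both groups. Get confidence intervals by resampling whole litters, since neither littermates nor meals from one rat are independent.

Don't be alarmed by wide scatter, which is normal even with the better predictor. Report how many minutes sooner or later the small-litter rats are predicted to eat at matched fullness, together with the confidence interval.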